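A plant glycobiologist would naturally assume that, if adding fucose masks a sugar from a binding protein, vanished binding means complete conversion. But chains without that sugar escape binding too, and the wanted product is overestimated. A readout shared by several species cannot be assigned wholly to one.

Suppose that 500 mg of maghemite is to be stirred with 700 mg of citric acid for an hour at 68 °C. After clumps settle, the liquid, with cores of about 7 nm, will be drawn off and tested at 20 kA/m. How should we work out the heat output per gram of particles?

Here too, the easiest measure of quantity, iron content, pools different species.

- Lost binding corresponds to total iron.
- The wanted chains correspond to magnetic cores.
- The side products correspond to dissolved complexes and fragments under 3 nm, released by the acid.

Those etching products often hold half the iron while contributing negligible heat. Unlike the conversion estimate, our result would err downward, because we divide by the inflated amount.

Base the calculation on spontaneous magnetization instead. Sweep a frozen aliquot of the final liquid to 5 T, correct for water and holder, and find the zero-field intercept of the high-field line. Dividing by about 50 A·m²/kg gives the magnetic oxide mass for cores this size. Scale it to the heated volume and divide the power by it. Finally, compare 70% of that mass with total iron, which it should match in a citrate-free control.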